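Can you treat every sample identically and still be misled? Protein chemists boil their extracts before antibody detection, and most proteins tolerate it. Bacterial ComFC, though, can disappear from the result, possibly through aggregation, and so appear never to have been made.

Plant chemists heat digests of raw grass to halt them, and can lose much of the signal from sugars called arabinogalactans, probably dragged down with protein. Their controls suffer equally. Both groups have let a standard temperature decide which molecules get counted.

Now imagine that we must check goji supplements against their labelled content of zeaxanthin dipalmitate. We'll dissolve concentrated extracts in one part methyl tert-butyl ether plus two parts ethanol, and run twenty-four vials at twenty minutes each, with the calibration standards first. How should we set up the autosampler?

That's an eight-hour wait, and habit says to refrigerate. But refrigeration would be our version of boiling, applied to everything without asking whether the target tolerates it. If our ester drops from view like ComFC or those sugars, late vials will read low against early standards, and we'll fail an honest product.

You have to know that, for this very apolar compound, the hazard is cold. At 10 °C, expect about half the signal to go in six hours, probably through crystallization. At 20 °C it stays steady. So choose 20 °C, extract with 0.1–0.2% butylated hydroxytoluene to handle oxidation, and first check your strongest extract with hourly injections across all eight hours.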